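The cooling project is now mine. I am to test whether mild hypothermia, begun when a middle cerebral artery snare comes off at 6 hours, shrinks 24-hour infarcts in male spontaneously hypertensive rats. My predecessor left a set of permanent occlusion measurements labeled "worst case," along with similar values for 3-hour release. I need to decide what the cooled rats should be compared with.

I should compare them with uncooled rats also released at 6 hours, under matched anesthesia. That "worst case" label is unsafe, since blood returning so late can leave an infarct about half again as large as permanent occlusion does. Agreement at 3 hours cannot exclude harm that starts afterward. If cooling only brought volumes down to the permanent level, I could mistake real protection for failure.

Other labs' experience is mixed, so I will also run new permanent animals, confirm reflow in the released ones, and see whether our uncooled rats overshoot.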